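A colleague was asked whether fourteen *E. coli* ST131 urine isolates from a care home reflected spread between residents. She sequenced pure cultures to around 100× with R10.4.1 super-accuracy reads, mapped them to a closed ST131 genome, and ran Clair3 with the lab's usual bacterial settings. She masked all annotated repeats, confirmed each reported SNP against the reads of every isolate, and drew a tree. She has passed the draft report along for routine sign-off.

The read check was worthwhile, but it could only test sites that Clair3 reported. The usual bacterial settings include `--haploid_precise`, which quietly rejects anything labelled heterozygous, including some real SNPs with good depth and quality. Her check repairs a SNP missed in a few carriers. One missed in all of them stays lost, making residents' isolates look closer than they are. Simply accepting the heterozygous calls would create more mistakes than it corrected.

I would sign after these revisions, of which the second and third matter most.

1. Keep the alignments, and confirm that Clair3 used the correct model with `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
2. Obtain independent candidates from those alignments using BCFtools or PACU. Filter the two outputs individually, beginning at about 0.8 allele frequency and reading quality limits from their respective distributions. Avoid borrowing quality 30 and frequency 0.9 from Illumina work.
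3. Repeat the read check across all fourteen isolates at every site from either output. Mark a base N unless forward and reverse reads both clearly favour it.
4. Trace mismatches with a Clair3 run lacking the haploid flag. Recover only those heterozygous calls corroborated by the other caller and the pileup.
5. Lift the repeat mask wherever placement is unique and coverage is normal. Long reads can distinguish isolates in those regions.
6. Use Gubbins if recombination needs removing, and inspect whether it treats both call sets alike.
7. Match the callers allele by allele and draw both trees. Make no transmission claim from a branch on which they conflict.
8. Re-examine clusters near the cutoff with Medaka-polished Flye assemblies. Assemblies can also mislead, so validate both approaches on several isolates with Illumina reads.

The report should acknowledge that the fault is known from limited evidence, that the recovery steps are reasoned but unbenchmarked, and that two callers can inherit the same read errors.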